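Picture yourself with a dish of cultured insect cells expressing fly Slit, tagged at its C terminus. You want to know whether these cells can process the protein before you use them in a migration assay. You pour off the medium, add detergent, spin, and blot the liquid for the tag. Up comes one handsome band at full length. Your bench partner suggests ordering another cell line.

But think about what you discarded. An empty space on that blot cannot measure cleavage. In fly embryos, the C-terminal fragment sometimes shows plainly at around 80 kilodaltons without collagenase, and sometimes hides until collagenase reveals it at around 40. We don't know why laboratories disagree, so test your own cultures. Search both sizes, allowing for the tag. Probe for the N-terminal fragment, which signals cutting by itself. Then blot the medium, extract the pellet in hot SDS, and compare cells with and without collagenase for possible matrix retention. Only afterward should you blame destruction or failed processing.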